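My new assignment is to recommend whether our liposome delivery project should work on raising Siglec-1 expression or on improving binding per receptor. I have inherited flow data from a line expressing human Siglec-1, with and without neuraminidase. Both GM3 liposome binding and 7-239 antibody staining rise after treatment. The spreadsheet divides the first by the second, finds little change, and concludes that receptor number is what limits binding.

I can't base a recommendation on that denominator. Despite its nanomolar binding, 7-239 misses receptors masked by the cell's own sialic acids. Neuraminidase improves access for antibody and liposomes alike, so dividing cancels part of the effect we care about.

I'll repeat the experiment with 7D2 in parallel tubes, since this clone, though also ligand-blocking, responds little to desialylation. After subtracting backgrounds, I'll divide liposome signal by 7D2 signal. If that rises while 7D2 stays nearly level, I'll recommend working on accessibility. Support for 7D2 is limited, so I'll cross-check abundance with surface biotinylation and an immunoblot.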